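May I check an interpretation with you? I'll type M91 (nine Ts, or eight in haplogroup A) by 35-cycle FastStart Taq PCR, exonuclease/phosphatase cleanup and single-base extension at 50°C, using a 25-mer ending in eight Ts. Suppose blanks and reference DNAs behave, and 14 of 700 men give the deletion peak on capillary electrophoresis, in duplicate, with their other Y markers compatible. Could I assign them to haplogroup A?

Let's draw the primer on its template. Its 17 anchoring bases fix the register, and its eight Ts pair with the tract. On a nine-T allele we add a T, and on an eight-T allele we add the base beyond the run. We are therefore reading a colour as well as a position.

What else does Taq do? It slips, and the hot-start modification does nothing to prevent that. Over 35 cycles we expect some eight-T product from nine-T men, but at this tract length it should be a minority. The extension primer could also loop out a base at 50°C, although that costs pairing energy and would tend to favour adding another T. To miscall a man, the false deletion signal would have to dominate. Our nine-T references have the same tract and undergo the same steps, so their correct calls argue strongly against that.

Now we take the cleanup. If the phosphatase left dTTP behind, the polymerase could add an ordinary T and then the labelled next base, giving the deletion colour on a nine-T template. That product would be one base longer, though, and the failure would have to recur in the same 14 men while sparing the controls. Surviving exonuclease could trim the typing primer, but normal heat inactivation removes it. The dyes alter mobility and brightness, which our references calibrate, and formamide simply separates the strands.

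Finally, a homopolymer can mutate independently in another lineage. That is rare, and we would expect such a man's other Y markers to expose it. Here they agree.

So yes, we can assign the 14 men, 2% of the sample, to haplogroup A, provided the deletion peak dominates as it does in the eight-T reference. We should use A in its traditional sense of lineages outside BT, with downstream markers defining the particular branch.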